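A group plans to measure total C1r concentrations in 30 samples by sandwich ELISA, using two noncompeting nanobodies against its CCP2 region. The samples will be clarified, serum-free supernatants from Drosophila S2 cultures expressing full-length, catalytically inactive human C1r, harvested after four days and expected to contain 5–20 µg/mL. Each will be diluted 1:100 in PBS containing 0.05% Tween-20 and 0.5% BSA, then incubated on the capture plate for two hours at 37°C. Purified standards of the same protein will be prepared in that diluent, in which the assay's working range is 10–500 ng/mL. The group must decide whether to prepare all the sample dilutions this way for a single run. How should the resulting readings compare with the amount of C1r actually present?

Will the diluted samples fall within range? Dividing 5–20 µg/mL by 100 gives 50–200 ng/mL, comfortably inside 10–500 ng/mL, with room for expression to miss the forecast in either direction.

Could C1r be cleaved or hidden by a partner? Active C1r can autoactivate and form covalent complexes with C1 inhibitor, but this protein is catalytically inactive, and serum-free insect cultures supply no C1 inhibitor, C1s or C1q. Host proteases could release CCP2-containing fragments, but I see no particular reason to expect enough to distort a total C1r measurement.

Could dimerization distort the sandwich? C1r does form dimers, but the standard is the same full-length protein and should present its epitopes in the same way. The nanobodies do not compete, so their sharing a domain is no obstacle either.

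What about two hours at 37°C without added calcium? This gives me the most pause, because calcium stabilizes the CUB and EGF regions of C1r, which can loosen and self-associate when warmed without it. However, both nanobodies recognize CCP2, whose fold does not require calcium, and the standards undergo the same incubation in the same diluent. A shared effect would be absorbed into the calibration. Bias would require the small calcium carryover from the medium to change CCP2 recognition indirectly in the samples alone, which I consider possible but unlikely to be large.

Would the rest of the medium interfere? It is clarified, serum-free and diluted a hundredfold, while BSA and Tween limit adsorption and nonspecific binding. Samples and standards are therefore closely matched.

I would prepare all 30 dilutions as planned and run them together. I am fairly confident that the readings, multiplied by 100, will match the total C1r present within ordinary ELISA error.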